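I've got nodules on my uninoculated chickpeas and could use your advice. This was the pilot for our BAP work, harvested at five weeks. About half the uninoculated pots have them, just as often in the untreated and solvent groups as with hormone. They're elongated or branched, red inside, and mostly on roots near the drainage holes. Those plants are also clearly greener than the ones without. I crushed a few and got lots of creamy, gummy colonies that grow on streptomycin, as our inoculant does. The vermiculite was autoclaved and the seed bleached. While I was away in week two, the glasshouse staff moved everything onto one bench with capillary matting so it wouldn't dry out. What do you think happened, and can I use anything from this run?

Your inoculant almost certainly travelled through the capillary matting. Rhizobia drain out of inoculated pots and spread readily in shared water, which explains the nodules near the drainage holes in every treatment group. BAP can induce uninfected pseudonodules with pink centres in chickpea, so colour alone doesn't settle it, but yours are just as common without hormone and come with greener shoots, which points to real, fixing nodules. Seed carryover would tend to give nodules nearer the crown, and chickpea is selective enough that stray glasshouse rhizobia are unlikely.

The streptomycin result supports this without proving it, since other bacteria can be resistant and gummy. If you need confirmation, purify a few isolates from surface-sterilised nodules and compare their BOX-PCR fingerprints with your stock. I wouldn't delay the repeat for that.

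The inoculated plants are still useful as preliminary data on BAP dose, toxicity and variability, because they probably had ample rhizobia already. If you applied BAP as a drench, though, it may also have moved between pots, and the watering change may have altered exposure, so treat the dose response as approximate. The uninoculated group can't serve as a baseline for fixation or for BAP effects without bacteria. Keeping only the nodule-free plants won't rescue it, as they aren't a random sample and may carry rhizobia too.

Next time, give every pot its own saucer or stand it on open mesh with nothing beneath, and space the pots to avoid splash. Discard the matting, disinfect the bench and pots, and cover the vermiculite with sterile gravel or beads. Handle uninoculated plants first, but keep them randomised among the rest so that they reveal any spread. If they still nodulate, move to Leonard jars and check the water and feed.

Individual wick-fed reservoirs will get the plants through any absence, and it's worth telling the staff why the pots can't share water and leaving a sign on the bench.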